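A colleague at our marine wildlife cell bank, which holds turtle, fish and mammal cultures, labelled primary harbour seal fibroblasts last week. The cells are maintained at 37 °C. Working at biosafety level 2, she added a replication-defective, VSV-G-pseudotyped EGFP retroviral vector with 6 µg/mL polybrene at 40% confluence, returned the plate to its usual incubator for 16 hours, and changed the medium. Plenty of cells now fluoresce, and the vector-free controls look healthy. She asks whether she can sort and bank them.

Review: Infecting in the everyday incubator becomes a problem when that incubator is cool. Turtle fibroblasts kept near 26 °C, for example, receive genes poorly from a mammalian retroviral vector unless they are moved to 37 °C for the 12–20 hours of exposure. These seal cells already live at 37 °C. Their growth temperature suits the vector, so her routine procedure was correct, and a temperature pilot would add nothing.

She can proceed with sorting. She should set the fluorescence gate using the vector-free cells, exclude dead cells and doublets, and record the positive fraction as the efficiency for this batch and dose. The collected cells should go into complete medium and be expanded under their normal conditions.

Before freezing, she should confirm that fluorescence persists through passaging and that the cells still resemble the parental culture in shape, growth and karyotype. The bank's usual mycoplasma test applies as well. If she wants more labelled cells later, she can repeat the same protocol and adjust the vector dose in the ordinary way.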